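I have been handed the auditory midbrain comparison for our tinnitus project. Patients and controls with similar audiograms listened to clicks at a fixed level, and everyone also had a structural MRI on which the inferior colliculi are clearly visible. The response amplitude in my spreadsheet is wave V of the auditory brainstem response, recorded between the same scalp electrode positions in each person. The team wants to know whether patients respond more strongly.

An fMRI amplitude from the colliculus depends on which few voxels represent it. A patient increase seen with hand-drawn outlines and the most active voxels can disappear with a template and a fixed voxel set, so with such data I would vary outline and selection separately.

My amplitudes, however, come from scalp electrodes. No outline or voxel enters them, and redrawing the colliculus could not change a single value. I will compare wave V amplitudes with the planned model and report both means, their difference and its confidence interval.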